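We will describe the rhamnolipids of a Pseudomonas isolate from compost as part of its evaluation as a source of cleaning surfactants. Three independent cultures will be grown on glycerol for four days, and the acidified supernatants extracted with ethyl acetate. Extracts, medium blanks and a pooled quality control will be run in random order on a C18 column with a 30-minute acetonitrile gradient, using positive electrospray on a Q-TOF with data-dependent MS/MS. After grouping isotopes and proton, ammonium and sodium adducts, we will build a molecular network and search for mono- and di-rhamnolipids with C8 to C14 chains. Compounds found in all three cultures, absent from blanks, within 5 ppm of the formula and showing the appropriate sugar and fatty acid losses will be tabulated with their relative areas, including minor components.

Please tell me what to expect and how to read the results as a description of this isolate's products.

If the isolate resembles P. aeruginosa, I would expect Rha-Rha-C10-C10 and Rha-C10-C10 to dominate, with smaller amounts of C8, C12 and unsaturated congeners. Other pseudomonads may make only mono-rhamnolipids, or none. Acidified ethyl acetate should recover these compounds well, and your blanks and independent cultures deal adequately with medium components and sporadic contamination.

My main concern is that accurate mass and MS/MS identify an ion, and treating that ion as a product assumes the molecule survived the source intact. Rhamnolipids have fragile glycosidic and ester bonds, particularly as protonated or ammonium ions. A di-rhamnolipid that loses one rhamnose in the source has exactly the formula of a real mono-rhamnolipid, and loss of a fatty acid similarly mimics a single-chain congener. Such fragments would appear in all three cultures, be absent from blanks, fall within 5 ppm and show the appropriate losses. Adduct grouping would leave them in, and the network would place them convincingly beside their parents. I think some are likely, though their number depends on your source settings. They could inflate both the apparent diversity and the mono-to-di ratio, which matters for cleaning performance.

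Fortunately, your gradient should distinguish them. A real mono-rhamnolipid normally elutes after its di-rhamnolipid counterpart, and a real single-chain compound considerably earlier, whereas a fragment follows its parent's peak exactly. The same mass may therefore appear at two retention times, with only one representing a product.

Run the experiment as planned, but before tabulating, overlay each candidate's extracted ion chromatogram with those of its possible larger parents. Matching apex and shape point to one compound, but could the source make an ion heavier as well as lighter? General principles would not single out sugar addition. There is experimental evidence, so far limited, that a mono-rhamnolipid can produce a faint ion one rhamnosyl residue heavier, by 146.058 Da, which passes as a di-rhamnolipid in both mass and MS/MS. Transfer of released rhamnose is the probable explanation, but is unproven. Calling that ion the parent would invent one product and erase a real one.

Inject pure mono- and di-rhamnolipid standards at levels like those in your extracts. Their retention times will identify the shared peak, and the mono-rhamnolipid will show whether your source creates the heavier ion. Accept a di-rhamnolipid when it has its own peak, normally ahead of its counterpart. Treat a weak one that exactly tracks a strong mono-rhamnolipid as a probable artifact, and keep the mono-rhamnolipid. Report congeners lacking standards as putative, with areas representing ion response rather than mass fractions.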